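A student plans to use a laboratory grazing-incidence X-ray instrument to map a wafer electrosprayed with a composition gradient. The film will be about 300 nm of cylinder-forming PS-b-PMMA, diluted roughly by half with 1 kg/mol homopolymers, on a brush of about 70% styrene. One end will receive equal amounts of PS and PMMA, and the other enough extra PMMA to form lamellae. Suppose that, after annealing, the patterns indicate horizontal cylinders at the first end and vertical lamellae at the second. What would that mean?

Question 1. Would this show that the brush was made incorrectly?

No. Neat copolymer rules put vertical cylinders near 70% styrene and vertical lamellae at 55–60%, but they can fail in these blends. On such a brush, well-ordered cylinders lie horizontally, while lamellae can stand throughout or have mixed orientation, depending on composition.

Question 2. Would it show that homopolymer changed the preferred orientation?

That is possible, but it takes a matched control to tell. Spray neat copolymer and the cylinder blend to equal thickness on the same brush. Anneal them together until the neat film orders, which probably needs more heat and time, and image their tops and edges. If the neat cylinders stand while the blend's lie down, blending changes the preference for that anneal. If both lie down, the surfaces or process already favor it. A random neat interior settles nothing.

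Question 3. Can the student adopt this brush for vertical lamellae?

She should first cleave the wafer at the intended composition and examine it by SEM. If the lamellae stand from substrate to surface, she should adopt it for that blend.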